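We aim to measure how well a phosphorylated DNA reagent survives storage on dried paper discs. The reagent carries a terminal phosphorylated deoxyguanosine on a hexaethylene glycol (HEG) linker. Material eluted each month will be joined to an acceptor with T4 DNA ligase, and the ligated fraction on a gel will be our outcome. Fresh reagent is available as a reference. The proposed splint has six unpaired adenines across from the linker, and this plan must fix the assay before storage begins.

The assay will instead use a spacer of two thymidines, whose length matches the linker's typical reach of about 19 Å. Any surplus spacer has to loop out. Thymidines can do so, but adenines tend to stay stacked, so the proposed splint would probably capture only a trace even of intact reagent and leave little signal for tracking decay. As the best length may vary between junctions, we will first check one, two and three thymidines with fresh reagent. We will then keep the best splint throughout and report each yield relative to the fresh reference.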